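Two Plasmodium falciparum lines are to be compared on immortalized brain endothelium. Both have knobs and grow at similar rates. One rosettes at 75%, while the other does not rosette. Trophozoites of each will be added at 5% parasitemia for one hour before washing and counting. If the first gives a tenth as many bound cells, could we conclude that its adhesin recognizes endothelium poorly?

The groups differ in what surrounds the binding site, as well as in the site itself. Whenever one sample is more heavily covered, its signal is disproportionately reduced. Oxidant treatment, for example, can erase a protein's monomer band from an immunoblot although most of the monomer remains, probably because the antibody can no longer reach its target.

Here, uninfected rosette partners probably obstruct the adhesin PfEMP1 in only one line. The comparison would be biased against that line, and poor access would be interpreted as poor recognition.

A fairer test establishes contact before rosettes exist. Purifying mature stages does not achieve this, because they aggregate with one another. Add unpurified, synchronized rings at 1% hematocrit in heparin-free endothelial medium, and coculture overnight at 37°C until they become pigmented trophozoites. Because adhesion is weak, clear unbound cells by gravity, with the slide supported face down in warm, bicarbonate-free RPMI for 30 minutes. The effect is inconsistent across laboratories, so run both lines from both stages with identical washes. If it applies here, only the rosetting line should gain.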